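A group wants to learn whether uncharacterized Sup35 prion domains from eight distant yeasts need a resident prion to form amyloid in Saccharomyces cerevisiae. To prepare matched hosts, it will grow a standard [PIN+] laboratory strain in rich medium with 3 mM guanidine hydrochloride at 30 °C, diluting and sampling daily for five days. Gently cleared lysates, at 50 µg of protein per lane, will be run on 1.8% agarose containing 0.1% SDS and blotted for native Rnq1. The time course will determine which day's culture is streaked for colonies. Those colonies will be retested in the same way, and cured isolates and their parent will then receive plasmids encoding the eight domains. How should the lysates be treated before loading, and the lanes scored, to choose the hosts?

Prion Rnq1 forms polymers that survive SDS at room temperature, whereas soluble Rnq1 runs as monomer. Boiling would erase that distinction, while the gel's 0.1% SDS alone might leave ordinary complexes intact. This points to stronger detergent without heat.

Could a lane lose its smear while the cells keep the prion? Guanidine inhibits fragmentation by Hsp104, so polymers lengthen and might sediment, but gentle clearing should retain most. Carried-over guanidine is unlikely to matter, since 3 mM is far below denaturing strength. A few remaining seeds could escape detection and multiply once the drug is removed. However, the time course only chooses when to streak, and retesting colonies after drug-free growth should expose such survivors.

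Degradation or poor transfer could also remove the smear, and retesting would not necessarily reveal that. Native Rnq1 is not abundant, and its monomer can blot faintly from agarose, so an empty lane cannot count as cured.

The lysates should therefore be prepared cold with protease inhibitors, incubated in sample buffer at a final 2% SDS for about ten minutes at room temperature, and loaded unboiled. Any high-molecular-weight smear should be scored as [PIN+], even when monomer is also present. The group should streak the earliest culture showing monomer without a smear onto guanidine-free medium, then choose isolates that show the same pattern after regrowth.

Two precautions make those calls reliable. The untreated parent should run on every gel and show its smear, which also confirms it as the positive host. A boiled portion of each candidate lysate should run beside boiled parent, to confirm that comparable amounts of Rnq1 were recovered.

Cured isolates are very likely to emerge within the five days, provided dilution keeps the cells dividing.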